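How do you know that something you've switched off is off? Take the Ai65F mouse, whose fluorescent marker should stay dark until an enzyme cuts out a stop signal. Some of its blood vessels light up with no enzyme at all. Nobody knows why, but you could easily put those vessels on your gene expression map.

Or delete a transporter gene in an adult mouse's kidney. The RNA soon falls, but protein already made stays in the tubule cells for weeks. Test too soon and you'll underrate its job. These cases needn't share a mechanism. What they share is a zero taken on trust.

Now try this one.

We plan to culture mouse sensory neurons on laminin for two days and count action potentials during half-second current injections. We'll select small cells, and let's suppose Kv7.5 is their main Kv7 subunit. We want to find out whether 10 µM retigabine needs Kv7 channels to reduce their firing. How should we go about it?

To ask whether something is needed, you take it away. If some remains, the effect can carry on, and you'll declare it unnecessary. You'd probably reach for the blocker XE991. That's your stop signal, and the channels it misses are your leftover transporter. But you're also adding a drug that makes those channels work harder, so firing could fall and send you hunting for another target.

Here's what you couldn't guess. The usual 10 µM XE991 blocks Kv7.4 by over 80%, with little rescue, but Kv7.5-containing channels by only about half. Retigabine can push their current higher than where it began. Labs report differing results, so in these neurons it's a suspicion to test. Under voltage clamp, compare vehicle, blocker, and blocker plus retigabine. Raise XE991 until the Kv7 current is almost gone, and then count your spikes.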